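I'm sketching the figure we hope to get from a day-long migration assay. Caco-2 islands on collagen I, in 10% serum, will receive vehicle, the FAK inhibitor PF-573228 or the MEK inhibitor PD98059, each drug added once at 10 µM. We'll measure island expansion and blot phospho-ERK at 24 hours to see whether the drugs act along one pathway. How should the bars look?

Both treatments interrupt a signaling network and then give it a long time to respond. Cells often use a pathway's activity to limit that same pathway, so an interruption can end in compensation or overshoot. Quite different histories can then finish at similar values.

For you, both ERK bars could stand above vehicle, inviting the mistaken conclusion that neither drug worked.

The particulars can't be read off a diagram. In Caco-2, PF-573228 can increase phospho-ERK by the first hour and roughly double it by 24 hours, even as FAK phosphorylation and migration decrease. PD98059 tends to halve it early, then allow a rebound above baseline, with FAK phosphorylation rising too. Feedback is an unproven explanation, and FAK inhibitors lower ERK phosphorylation or leave it alone in some other labs' systems, so verify this pattern in yours.

Add a one-hour harvest with its own vehicle, and blot both kinases, phosphorylated and total, in every arm. Assess PF-573228 by FAK-pY397. If the MEK inhibitor's effect reverses, sample intermediate times and compare expansion over those intervals.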